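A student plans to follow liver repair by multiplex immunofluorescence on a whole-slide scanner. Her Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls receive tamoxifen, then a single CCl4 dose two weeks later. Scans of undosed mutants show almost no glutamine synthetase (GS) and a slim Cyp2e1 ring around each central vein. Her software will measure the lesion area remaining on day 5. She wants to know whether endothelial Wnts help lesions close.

**1. Would a lesion-free mutant scan indicate faster healing?**

No, because there may never have been a lesion. Mice that lose endothelial Wls before a single dose can escape detectable injury even though some hepatocytes still stain for Cyp2e1. The evidence is thin, so a pilot with bleeds before and on day 2 should check for slight or transient damage.

**2. Could the software estimate the starting lesion from ring width?**

It could not, since staining does not establish susceptibility. Stellate cell Rspo3 deletion also narrows the ring, yet only reduces necrosis. Each genotype needs its own ALT/AST and necrosis measurements alongside identically dosed controls.

**3. What schedule would answer her question?**

She should give CCl4 on day 0, while zonation is normal, and follow it with three daily tamoxifen doses in both genotypes. She also needs both genotypes without CCl4, because deletion alone alters the markers. After confirming similar day 2 ALT/AST rises, supported by histology, she can compare lesions and scan GS, Cyp2e1 and E-cadherin around days 5, 7 and 15.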